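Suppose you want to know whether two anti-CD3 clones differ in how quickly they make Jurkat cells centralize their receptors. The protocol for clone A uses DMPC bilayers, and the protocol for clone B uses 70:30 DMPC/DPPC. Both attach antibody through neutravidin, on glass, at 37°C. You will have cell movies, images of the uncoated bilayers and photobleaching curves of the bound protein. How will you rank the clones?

Most people would first check that both bilayers look even and recover fully, then credit any difference in timing to the antibodies.

**1. Why could that give the wrong ranking?**

The surfaces themselves change the response. Jurkat cells stimulated by bound anti-CD3 centralize receptors later, and show weaker tyrosine phosphorylation, on 70:30 than on fully fluid bilayers. Clone B could therefore look worse because of its lipid. Neither check would warn you, since the bare mixture looks uniform and neutravidin on it recovers completely despite diffusing roughly 15% more slowly.

**2. What should you measure before adding cells?**

Prepare the mixture, neighbouring compositions and a DMPC reference on the same glass with the same anchor fraction, such as 2 mol% DSPE-PEG2000-biotin. Couple labelled protein and confirm comparable loading by fluorescence. Bleach replicates at 37°C, then plot both diffusion coefficient and mobile fraction against composition. Count a shortfall in either as a mismatch if it exceeds replicate scatter. For neutravidin, expect both to match the reference at 80–100% DMPC, diffusion alone to drop at 70%, and both to drop at 50%.

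**3. Would matching mobility establish uniformity, and which surface should you use?**

It would establish only comparable mobility. Limited imaging of 70:30 on a wafer shows features under 300 nm after neutravidin binds. Their identity is unknown, as is their presence on glass or at higher DMPC content. If your interpretation needs nanoscale uniformity, scan 3 µm × 3 µm fields by atomic force microscopy at 37°C, before and after a 1 hour incubation with 1 µg neutravidin in 300 µL PBS in the fluid cell.

Ranking the clones requires a shared surface with freely mobile ligands. Put both on one composition well inside the matching range, at comparable loading, and then compare the movies.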